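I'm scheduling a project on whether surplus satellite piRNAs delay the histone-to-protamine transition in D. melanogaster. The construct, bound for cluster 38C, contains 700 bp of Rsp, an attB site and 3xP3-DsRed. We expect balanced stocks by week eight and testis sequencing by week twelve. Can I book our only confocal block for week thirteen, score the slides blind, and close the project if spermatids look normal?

Your timetable treats sequencing as proof that the construct works, while leaving a vigorously transcribed selection gene in a heterochromatic locus. What an RNA can do depends partly on how it is produced and delivered, and an imported promoter may disturb either without lowering the count. Here the promoter is 3xP3, and the RNAs at risk are your Rsp piRNAs. You could spend the whole booking on normal spermatids and close a project whose premise was right.

In drive assays, a marker retained in a cluster can hide the effect of overexpressed small RNAs. Only one construct supports this, so whether it extends to your phenotype needs a direct comparison, and the booking should wait for that.

Add loxP sites around DsRed now. After validating the insertion, allow roughly two extra months to introduce Cre, recover marker-negative chromosomes, breed Cre away, and confirm by PCR that Rsp is still present. Sequence and image the parental, marked and unmarked lines in one background, with the unmarked line deciding the outcome.

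Use the interval to prepare flies that overproduce the RNAs from the native satellite. Kipferl knockout is a candidate, although it affects other repeats and its effect on testis piRNAs is unsettled. Give it microscope time as corroboration only after replicated sequencing shows the small RNAs elevated in testes of the very genotype you'll image.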